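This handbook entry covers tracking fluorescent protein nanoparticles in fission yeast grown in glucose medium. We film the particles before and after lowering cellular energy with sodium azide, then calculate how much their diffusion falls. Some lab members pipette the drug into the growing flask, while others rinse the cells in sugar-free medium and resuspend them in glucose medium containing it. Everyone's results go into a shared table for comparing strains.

1. Choose one way of delivering azide and record it. In budding yeast, direct addition slows particles roughly twice as much as the same dose after a sugar-free wash, so mixing routes could create false strain differences.
2. Measure cytosolic pH with calibrated pHluorin, along with ATP and cell volume. Direct addition acidifies cells more, which may explain the gap, and dose alone will not reveal this.
3. Split one culture and run both routes together before combining old entries. The evidence is narrow, so check whether fission yeast behaves similarly.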